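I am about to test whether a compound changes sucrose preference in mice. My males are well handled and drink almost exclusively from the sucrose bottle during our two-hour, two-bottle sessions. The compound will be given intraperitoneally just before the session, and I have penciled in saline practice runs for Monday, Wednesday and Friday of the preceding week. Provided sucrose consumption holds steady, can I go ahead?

Preference falls whenever water intake rises, and an unfamiliar injection, even of saline, can make handled mice drink more water while sucrose consumption holds steady. Alternate-day practice can leave that response intact, so inject saline before sessions on consecutive days right up to dosing, allowing about two weeks.

Judge readiness by water intake on injected days. A reasonable, unvalidated target is three straight sessions with water and preference back in their uninjected ranges. Use those as your baseline, keep a saline group on the drug day, and read both volumes before the ratio.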